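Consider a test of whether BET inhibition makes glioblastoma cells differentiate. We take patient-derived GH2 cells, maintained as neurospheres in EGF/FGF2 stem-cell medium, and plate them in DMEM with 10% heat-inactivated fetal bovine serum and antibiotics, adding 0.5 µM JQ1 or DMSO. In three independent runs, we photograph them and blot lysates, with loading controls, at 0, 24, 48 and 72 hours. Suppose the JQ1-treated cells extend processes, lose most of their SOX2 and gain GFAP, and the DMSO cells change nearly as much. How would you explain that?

Both arms undergo a major change at plating: they lose EGF and FGF2, meet 10% serum and attach. That is itself a standard way to differentiate glioblastoma stem-like cells. Growth factor withdrawal removes support for the stem state, while serum factors, including BMPs, promote astrocytic features. Processes, falling SOX2 and rising GFAP within 72 hours are what I would expect without any drug, so the switch is ample to account for your control.

Serum could also bind some JQ1, but it would have to remove most of the free drug, and 0.5 µM is routinely active in 10% serum. Nor would that explain why the DMSO cells changed.

The likeliest explanation is that the medium switch drove most of the differentiation in both arms. Only the small excess over time-matched DMSO could be credited to JQ1, and with SOX2 already mostly gone there is little room to see an effect, so this does not show that JQ1 is inactive either. Repeat JQ1 against DMSO in EGF/FGF2 stem-cell medium, as spheres or on laminin, keeping serum as a positive control. Confirm BET inhibition through HEXIM1 induction, and test sphere formation by viable cells after washout to see whether any change lasts.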